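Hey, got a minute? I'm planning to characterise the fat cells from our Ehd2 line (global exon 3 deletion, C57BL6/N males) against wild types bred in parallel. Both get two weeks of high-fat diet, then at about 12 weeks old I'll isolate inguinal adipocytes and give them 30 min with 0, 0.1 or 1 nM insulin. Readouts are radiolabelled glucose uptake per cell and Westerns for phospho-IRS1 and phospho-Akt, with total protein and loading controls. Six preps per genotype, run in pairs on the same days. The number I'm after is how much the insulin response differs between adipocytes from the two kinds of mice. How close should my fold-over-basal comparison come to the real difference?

Let's put the target on the board first: the difference in insulin response between adipocytes from these two kinds of mice. We have the same sex, age, diet and depot, with paired preparations and each prep's own unstimulated control, so we're measuring that quite directly.

We might worry that a global deletion changes the liver, muscle or circulating lipids, and that these alter the fat cells secondarily. That could happen, and it could persist through isolation. But however large it is, it forms part of the real difference between these adipocytes. It would only mislead us if we claimed that EHD2 loss within the adipocyte was the cause, which is a separate question.

Now let's look at the denominator. If basal uptake were 30% lower in the knockout and stimulated uptake fell equally, we'd get identical folds despite a smaller absolute response. Nothing here tells us to expect that, and our zero-insulin samples would show it, so we just put the per-cell values beside the folds. On the Westerns, basal phosphorylation may sit near background, where a small error moves the ratio a lot. If those bands are faint, we compare stimulated phospho-to-total signals on the same blot.

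So we should land close to the real difference, within ordinary prep-to-prep scatter, with no evident built-in bias. As a rough guide, 20% variation between preps would give a standard error of about 12% on the genotype ratio with six each, and pairing may improve that. We should see a halving clearly, while a 10 to 20% change may remain unresolved. Uptake will give us the firmest number, with 0.1 nM probing sensitivity, 1 nM approaching the maximal response, and the blots giving coarser support.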